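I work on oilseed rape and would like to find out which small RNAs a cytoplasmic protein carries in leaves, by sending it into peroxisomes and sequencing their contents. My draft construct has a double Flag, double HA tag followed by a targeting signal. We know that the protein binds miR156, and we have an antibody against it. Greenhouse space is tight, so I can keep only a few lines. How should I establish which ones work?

An HA-tagged protein can deliver RNA efficiently to plant peroxisomes and still be barely detectable in them, despite a strong band in total extract. Your own antibody may show just as little. Choosing lines by protein enrichment could therefore cost you good ones, so choose by miR156 delivery.

1. Make matched lines with and without an exposed targeting signal at the extreme C-terminus. Since you have an antibody, include an untagged version. Consider a single HA tag too, as it may be less affected.
2. Purify peroxisomes from the lines in parallel, starting with about 20 grams of fresh, never frozen, leaves per sample. Recover RNA and protein from each preparation, and save total extract.
3. Run separate blots for the fusion and a marker such as hydroxypyruvate reductase. Load more peroxisomal protein for the fusion, set the amount with a loading series, and report the difference.
4. Make your decision from miR156. Across biological replicates, it should appear in peroxisomes only when the signal is present. Verify that both lines contain it in total extract and give comparable marker recovery, or an empty control lane will mean little.
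5. Keep lines that pass, even if the fusion band is faint or absent. If you detect neither RNA nor protein, import is unproven, and the C-terminus may be buried.
6. Sequence the cargo and compare it with an immunoprecipitate of the identically tagged, untargeted protein. Peroxisomes may reveal additional RNAs, probably because cargo builds up and stays enclosed. Check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in.

The evidence is thin and comes from Arabidopsis, and neither degradation nor export has been shown to explain the weak bands. Pilot this in your crop, comparing tagged and untagged lines. The cargo must survive inside, and its detection gives neither affinity nor the fraction of protein imported.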